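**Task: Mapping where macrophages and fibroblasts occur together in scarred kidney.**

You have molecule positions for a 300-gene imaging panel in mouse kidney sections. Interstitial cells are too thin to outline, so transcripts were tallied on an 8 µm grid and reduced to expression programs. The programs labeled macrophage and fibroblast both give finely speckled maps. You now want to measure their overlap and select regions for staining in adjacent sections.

**Check first.** Standardize the gene loadings within each program by subtracting their mean and dividing by their standard deviation. Genes with |z| ≥ 3 are contributors. If a program has only one, its overlap score reflects detection of that transcript and may miss the cell population.

**Likely cause.** Tiny bins catch too few molecules for a cell type's markers to appear together.

**Remedy.** Regrid at 10, 20, 30, 40, 60 and 90 µm, excluding bins with under five transcripts. Apply sctransform to all genes and fit about 100 independent components with FastICA. Make each component's most extreme weight positive and keep those with kurtosis above 3. Graph the shares having one contributor and at most three. Work comfortably above the width where these shares shoot up, while keeping scars distinguishable. About 40 µm is a reasonable first guess because the analysis unmixes cells sharing a bin, but that figure comes from brain, so let your graph decide.

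**Before resuming.** Confirm several coherent markers for both populations, then compare their component weights across bins. Overlap indicates shared neighborhoods and does not establish cell contact.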